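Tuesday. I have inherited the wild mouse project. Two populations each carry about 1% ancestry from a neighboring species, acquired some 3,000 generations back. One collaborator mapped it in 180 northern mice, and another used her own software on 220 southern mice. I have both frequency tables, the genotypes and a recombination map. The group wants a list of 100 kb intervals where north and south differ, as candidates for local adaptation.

Subtracting the tables would be quick, but would these programs match even on identical mice? With such ancient, sparse fragments, I should expect weak agreement around 100 kb and good agreement perhaps only beyond several megabases. Large samples won't restore fragments that a program always overlooks. My candidates could simply be software differences.

So I need both programs run on both populations, saving average posteriors as well as strict and lenient calls. I'll put everything on equally spaced positions and decompose each chromosome with maximal overlap Haar wavelets, since plain intervals let broad agreement conceal local disagreement. Within each population, I'll correlate the programs' coefficients at every scale, weighting by chromosome length, with chromosome jackknife errors. The megabase figure rests on limited evidence, so this curve decides my interval size.

I'll also correlate each version's coefficients with recombination. Cold regions preserve longer, easier targets, so a negative fine-scale value that shifts with settings would suggest detection bias. Only north–south differences at reproducible scales, surviving every setting, go on the list.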